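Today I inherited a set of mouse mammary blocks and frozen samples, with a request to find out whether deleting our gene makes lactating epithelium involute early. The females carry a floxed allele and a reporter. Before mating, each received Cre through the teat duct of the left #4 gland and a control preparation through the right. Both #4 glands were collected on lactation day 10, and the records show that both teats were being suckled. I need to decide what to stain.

Do I need thoracic tissue too? I would if I were explaining underweight pups in a whole-body mutant. Growth then reflects all five pairs, and #3 can involute while #4 markers remain normal, so a negative #4 would leave the question open.

Here, though, Cre went into the duct of one #4 gland. The deleted epithelium is in that gland, and the question is what happens to it. A #3 gland would contain no targeted cells. The two #4 glands are the right samples, and I'll go ahead with them.

First I'll use the reporter to confirm recombination and see how much epithelium it covers. Then I'll measure alveolar abundance and nuclei per area, and stain for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I'll analyze left against right as one pair per mouse.

Fewer alveoli on the Cre side, with more pSTAT3, more cell death and less pSTAT5, would indicate early involution. Both teats were in use, which argues against simple abandonment. I can start cutting sections tomorrow.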